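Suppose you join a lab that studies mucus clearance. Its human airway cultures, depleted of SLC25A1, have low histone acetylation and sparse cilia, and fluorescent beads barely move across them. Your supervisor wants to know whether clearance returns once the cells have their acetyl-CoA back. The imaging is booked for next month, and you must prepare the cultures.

You need cilia to move those beads, so your choice of supply matters. ACSS2 with acetate is tempting, but expect it to worsen ciliation here, although the enzyme raises total acetyl-CoA. The likely reason, still unproven, is that this fate decision draws on a pool that ACLY makes from citrate.

So give the cells citrate, and express SLC13A5 to let it in. Include cultures with the transporter alone, confirm that intracellular citrate rises, and score ciliated area at three weeks. Expect a partial recovery, and verify it before you track any beads.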